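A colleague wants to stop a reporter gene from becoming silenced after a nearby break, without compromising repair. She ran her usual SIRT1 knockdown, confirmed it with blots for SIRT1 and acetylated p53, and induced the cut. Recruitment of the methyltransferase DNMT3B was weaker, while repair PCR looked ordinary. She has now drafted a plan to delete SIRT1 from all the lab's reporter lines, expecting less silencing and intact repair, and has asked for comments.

The plan assumes that repair works with no SIRT1 at the break, a condition she may never have created. Both blots describe the whole cell, and the remaining protein could still gather at a single site. Weaker DNMT3B recruitment does not close this gap, because that process may need more SIRT1 than repair does.

Before rebuilding the lines, she should perform chromatin immunoprecipitation for SIRT1 and its substrate H4K16ac immediately beside the cut. Samples should cover uncut cells, the end of induction, and repair through its late stages, with equally cut non-targeting controls alongside. After subtracting IgG from percent input, she should divide knockdown occupancy by control occupancy at each time with a clear control signal. H4K16ac should be normalized to total histone.

If SIRT1 remains near background and acetylation remains high, her expectation of intact repair has support. If recruitment is only smaller or later, especially as acetylation drops, the experiment cannot predict repair after deletion. Nor would it prove that residual SIRT1 drove repair. She should then make one knockout line and repeat the local and repair measurements before committing the rest.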